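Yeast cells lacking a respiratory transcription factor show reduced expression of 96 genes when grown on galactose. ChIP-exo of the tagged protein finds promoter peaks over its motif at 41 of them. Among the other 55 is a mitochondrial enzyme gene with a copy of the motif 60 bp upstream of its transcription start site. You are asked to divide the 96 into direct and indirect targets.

**1. Is the enzyme gene indirect?**

It remains a candidate direct target, as does any of the 55 with a proximal motif. ChIP can miss roughly a third of occupied sites, often near start sites, although that figure reflects just one factor. Check your recovery of independently known targets.

**2. Would another ChIP dataset decide it?**

A convincing peak would support binding, but another absence would leave the matter open.

**3. What should follow two negatives?**

Mutate the motif and measure expression. Alternatively, if it contains adjacent pyrimidines, compare UV damage in cells and naked DNA, seeking a footprint that disappears in the deletion strain.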